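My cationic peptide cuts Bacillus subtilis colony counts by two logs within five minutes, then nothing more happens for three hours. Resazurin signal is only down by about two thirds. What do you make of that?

My best bet is that the peptide kills quickly and then runs out. Cationic peptides bind heavily to cells, dead ones included, and to plastic, leaving too little for the last 1%. Degradation by Bacillus proteases would look similar. The other main candidate is a tolerant fraction, particularly spores if you started from an old culture.

The resazurin needn't disagree. One percent survival can easily sit below the background from medium and residual reducing activity in damaged cells. Subtract a cell-free blank, include heat-killed cells and a 1:100 dilution of live ones, and read before the untreated control saturates. Trust the counts more for now.

Next time, split the culture at 30 minutes. Give one portion fresh peptide, heat another at 80°C for 10 minutes before plating, and spin down a third to test its supernatant on fresh cells. Renewed killing with an inactive supernatant means depletion, so raise the dose or lower the inoculum tenfold. Heat survival means spores, so use cells diluted back twice in early exponential phase. If survivors withstand redosing but not heat, regrow and retest them: the same curve suggests tolerance rather than inherited resistance.

Use low-binding polypropylene, and dilute samples immediately into buffer with about 0.05% sodium polyanethol sulfonate, checked on untreated cells, so killing stops when you sample.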